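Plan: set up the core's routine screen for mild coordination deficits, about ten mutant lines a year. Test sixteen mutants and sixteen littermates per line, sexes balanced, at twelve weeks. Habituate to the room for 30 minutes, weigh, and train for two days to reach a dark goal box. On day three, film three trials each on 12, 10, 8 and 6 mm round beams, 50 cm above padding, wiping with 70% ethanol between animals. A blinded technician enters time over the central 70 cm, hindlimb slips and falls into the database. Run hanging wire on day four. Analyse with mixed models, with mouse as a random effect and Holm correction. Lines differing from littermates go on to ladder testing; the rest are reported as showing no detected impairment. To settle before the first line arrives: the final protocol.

Because only positive lines receive further testing, the costliest error in this screen is an impaired line that scores normally. Littermates control for background and rearing, training reduces hesitation, and graded diameters provide a range of difficulty. Hanging wire comes afterwards, so it cannot tire animals before the beams. The 6 mm beam may challenge even normal mice, but the wider ones protect against losing all discrimination.

Body size could differ between genotypes and alter the difficulty of a given beam. However, weights are already recorded, and hanging wire helps identify weakness, so both are available when interpreting a difference. Low motivation could lengthen crossing time, but slips and subsequent ladder testing help separate that from incoordination. None of these requires a redesign.

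The harder question is whether a slip count measures the same thing in both groups. On narrow round beams, an unsteady mouse can drop onto its belly, clasp the rod with its hindlimbs and pull itself forward. It then takes few hindlimb steps and has few opportunities to slip, while a healthy littermate walking upright slips occasionally. Clasping also prevents falls. Crossing time might expose the difference, but it is variable, and shuffling need not be slow, although results on its speed are mixed across laboratories. If mutants adopt this posture more often, the error will not cancel, and the three database fields could make them look normal or even superior. A blinded technician would faithfully enter the same misleading numbers.

The final protocol should therefore run as proposed with one addition, which is to score the manner of crossing from the existing videos. Each trial should be classed by written criteria as upright walking, clasping or dragging, inverted, or incomplete. Failure to cross upright should be an analysed outcome that can send a line to ladder testing, with slips compared only across upright trials. The risk of concealed impairment is uncertain for any single line, but fairly likely to arise across ten lines a year.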